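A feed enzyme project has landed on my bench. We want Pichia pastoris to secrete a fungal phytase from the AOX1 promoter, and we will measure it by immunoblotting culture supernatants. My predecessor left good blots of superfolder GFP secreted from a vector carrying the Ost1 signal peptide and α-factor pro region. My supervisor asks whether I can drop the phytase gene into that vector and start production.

Success with GFP doesn't tell me which leader suits phytase. For superfolder GFP, the pro region mainly rescues posttranslational entry into the endoplasmic reticulum (ER), so it is dispensable behind cotranslational Ost1. The hybrid does speed ER export, and it works well in Pichia. Yet in wild-type Saccharomyces cerevisiae it delivers less GFP than Ost1 alone, with greater Vps10-dependent loss to the vacuole. Changing the protein, even to another fluorescent one, can also reorder the leaders, and a poor choice could cost me half my enzyme.

Above all, then, I need three constructs side by side: Ost1 alone, the hybrid and the complete α-factor leader. I'll make single-copy integrants, induce them as we would for production, and blot both cells and medium. I'll also examine product size, using mass spectrometry if glycosylation obscures the answer. Direct fusions tend to be cleaved more cleanly, and the strongest band may retain leader residues.

Labs disagree on rankings, and the mechanistic evidence covers just one reporter. I'll choose on my own yield and processing data, and repeat the comparison if we raise expression.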